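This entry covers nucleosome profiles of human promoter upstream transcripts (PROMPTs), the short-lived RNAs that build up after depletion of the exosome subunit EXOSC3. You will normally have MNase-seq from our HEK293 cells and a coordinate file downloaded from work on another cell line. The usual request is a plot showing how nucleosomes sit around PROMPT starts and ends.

1. Obtain replicated, stranded RNA-seq from our cells with and without EXOSC3 depletion, because imported entries may not respond here. Normalise per ten million mapped reads and average the replicates.

2. Retest every entry using (depleted + 1)/(control + 1) at each base. Accept a sustained rise of about twofold, since accumulation defines the class. This cutoff is borrowed from yeast, so try others nearby.

3. Inspect coverage among the failures. Plentiful reads with no rise argue against membership, whereas scarce reads leave the question open.

4. Draw all, confirmed and unconfirmed entries as three curves, in unscaled 500 bp windows around each end. This matters most, because a few misfiled loci with strong gaps can give the pooled curve a dip that real members lack. Add coding genes and stable noncoding RNAs to reveal any resemblance.

5. Describe PROMPTs from the confirmed curve alone. Check its features against neighbouring promoters and MNase bias, since both produce dips.

6. Compare boundaries with independent end maps. Scattered ends can hide depletion, so report flatness as "no well-defined depleted region".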